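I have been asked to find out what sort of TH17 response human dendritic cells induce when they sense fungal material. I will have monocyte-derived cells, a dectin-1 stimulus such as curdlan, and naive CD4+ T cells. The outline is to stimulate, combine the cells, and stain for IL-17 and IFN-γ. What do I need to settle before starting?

I need to settle priming time, because it reverses the answer. With T cells added 3 h after curdlan, most IL-17+ cells also make IFN-γ. With a 48 h wait, only about a fifth do. Briefly primed dendritic cells provide too little active TGF-β to hold IFN-γ down. Before blaming the stimulus for co-production in a 3 h culture, I must test whether 20 ng/ml active TGF-β1 reverses it. I will prime for 48 h, run 3 h controls with and without that supplement, and put the timing in every conclusion.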